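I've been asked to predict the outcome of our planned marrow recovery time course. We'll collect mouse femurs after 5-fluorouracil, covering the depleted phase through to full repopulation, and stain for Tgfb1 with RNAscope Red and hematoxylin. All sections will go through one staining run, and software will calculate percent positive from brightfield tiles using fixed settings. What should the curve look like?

I can't predict the biology with confidence, but I can see that the background will change along with the variable we're studying. Faint marks are easier to find in an open field than in a dark, cluttered one. If clutter increases over time, detection can fall even while the true frequency stays level, and fixed software settings won't prevent it.

Repopulated marrow will be full of small cells whose stained nuclei hide red dots, leaving mainly megakaryocytes to catch the eye. Depleted marrow may suffer less, though I don't know by how much. So the late values will probably be too low, and we could get a downward slope that we'd wrongly describe as Tgfb1 shutting off after repair.

I need the negatives checked in fluorescence. The red precipitate emits in the TRITC/Cy3 channel, so this costs imaging time but no more mice. I'll collect both views of each tile, outline cells in brightfield, and count fluorescent dots against matched dapB negative controls. At every time point I'll calculate the missed fraction: cells positive only in fluorescence divided by all fluorescence-positive cells. If crowding is bending the curve, that fraction should rise as the marrow refills. The curve I report will come from the fluorescence counts.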